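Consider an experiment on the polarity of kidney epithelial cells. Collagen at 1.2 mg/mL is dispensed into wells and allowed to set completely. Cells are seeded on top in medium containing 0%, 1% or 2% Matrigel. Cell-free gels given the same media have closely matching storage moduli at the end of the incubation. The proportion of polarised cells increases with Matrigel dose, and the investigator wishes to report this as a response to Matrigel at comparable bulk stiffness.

That interpretation is sound. Softening becomes a concern when Matrigel replaces half or more of a dilute collagen solution before gelation, leaving a sparse, poorly connected network. Here, every gel set at the same collagen concentration before any Matrigel arrived, so none was diluted, and the moduli agree as expected.

Proceed with a standard dose-response analysis. Calculate the polarised proportion per well, compare doses across independent cultures, and report the effect with its confidence interval alongside the measured bulk modulus.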